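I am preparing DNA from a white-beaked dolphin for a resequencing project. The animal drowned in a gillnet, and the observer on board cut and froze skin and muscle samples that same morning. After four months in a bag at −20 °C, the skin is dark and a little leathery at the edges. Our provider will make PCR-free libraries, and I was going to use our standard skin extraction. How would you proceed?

I would use the skin. Leathery tissue concerns me when it comes from a carcass that has mummified outdoors, because weathered skin can release plenty of DNA that is already in short pieces. That is when frozen deep muscle may be worth its lower yield. Your samples were frozen on the morning of death and never lay on a beach. The dry edges most likely reflect moisture lost in the freezer.

1. Cut the amount of skin your kit specifies and return the rest to the freezer promptly.
2. Mince it, digest it overnight, and complete your normal extraction.
3. Measure concentration and absorbance ratios, and examine fragment size on a gel or an automated instrument. Tissue performance is not consistent across labs, so this ordinary check is how you confirm your own material.
4. Compare each result with the provider's PCR-free requirements, and ship the extract if it passes.

Skin collected this fresh should give you ample DNA of good quality, and the muscle can remain in storage.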